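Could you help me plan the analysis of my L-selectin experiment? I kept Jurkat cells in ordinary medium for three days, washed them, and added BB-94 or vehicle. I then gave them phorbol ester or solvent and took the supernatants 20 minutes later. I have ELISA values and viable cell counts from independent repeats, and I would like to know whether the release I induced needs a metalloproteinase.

The usual approach compares inhibitor with vehicle, and its weakness is that it can overlook ADAM17 when unstimulated shedding runs for days. That setting requires stable knockdown. You measured a 20-minute stimulated burst, so go ahead with the drug comparison. Normalize to viable cells, subtract each matching solvent baseline, and calculate 1 − (induced release with BB-94 ÷ induced release with vehicle). Report a confidence interval across repeats. Clear inhibition with unchanged viability supports a metalloproteinase requirement, although BB-94 cannot tell you which enzyme is responsible.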